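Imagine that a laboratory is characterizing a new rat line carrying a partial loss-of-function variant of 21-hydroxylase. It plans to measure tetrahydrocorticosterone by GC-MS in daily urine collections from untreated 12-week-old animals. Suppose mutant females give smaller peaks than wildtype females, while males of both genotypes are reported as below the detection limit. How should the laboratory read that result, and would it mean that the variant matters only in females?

Start with how a reading arises. Let E be the amount excreted daily, f the fraction that reaches the instrument after sampling and preparation, and k the detector response. The signal is S = kfE, and it is reported only if it exceeds a limit, L.

An enzyme block can lower E for a downstream product. But if wildtype S is already below L, an unchanged signal and a greatly reduced one produce the same report. The female result therefore supports a deficiency, while the male result says nothing either way. Nor does the equation identify the cause, since low excretion, poor recovery or weak sensitivity could each produce it.

Now consider the substrate. Progesterone accumulates behind the block, and a metabolite that increases can cross L even when controls lie below it. This argues for looking upstream, although it cannot tell us which metabolite rats excrete.

In one humanized mouse model at 20 weeks, tetrahydrocorticosterone can go undetected in wildtype males, while a tetrahydroprogesterone with three further hydroxyls rises in mutants of both sexes. For rats, that compound is only the first candidate, to be checked as follows.

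1. Collect 24-hour urine in metabolic cages from three or four rats of each sex and genotype at 12 weeks, and freeze it at −80 °C.
2. Run full-scan GC-MS, normalizing to creatinine or daily output.
3. Compare genotypes within each sex for the candidate, pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. The simpler progesterone metabolites may work well.
4. Remove tetrahydrocorticosterone for any sex in which controls have none detectable.
5. Prefer a conventional marker that has an authentic standard and separates equally well. If only the candidate succeeds, validate it in new rats and call its structure tentative. If all fail, search other mutant-enriched peaks or measure plasma progesterone.

The laboratory should record the male phenotype as unresolved and run this pilot before claiming that the variant affects only females.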